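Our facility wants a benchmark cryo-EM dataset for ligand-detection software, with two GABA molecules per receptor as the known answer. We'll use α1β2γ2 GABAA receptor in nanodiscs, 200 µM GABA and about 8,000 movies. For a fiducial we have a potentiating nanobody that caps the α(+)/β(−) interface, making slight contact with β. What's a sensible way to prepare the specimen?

Your known answer assumes that ligand can reach every site, but your fiducial also drives the protein toward a state in which the sites are covered. A cover that keeps a ligand in can keep one out too, so occupancy may depend on the sample's history as well as its composition.

Follow that slight contact across the β subunit and you reach loop C, the cover of one GABA pocket. The nanobody seems to swing it shut by tilting the subunit. If that happens before GABA is present, the true count could be one, and you'd be penalising programs for correctly finding nothing in the second site.

The mechanism isn't proven, but assume that a potentiator added ahead of agonist can leave that distant pocket shut and unfilled, even at 200 µM. Preincubate the receptor with GABA, add nanobody without diluting the GABA, and publish the order and timings with the data. Then verify the answer yourself. Refine without symmetry, display strong GABA density at the β subunit that the nanobody misses, and require density at the same level in the other pocket, with similarly clear side chains. Label that site as occupied only if it passes, however closely its backbone matches a GABA-bound model.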